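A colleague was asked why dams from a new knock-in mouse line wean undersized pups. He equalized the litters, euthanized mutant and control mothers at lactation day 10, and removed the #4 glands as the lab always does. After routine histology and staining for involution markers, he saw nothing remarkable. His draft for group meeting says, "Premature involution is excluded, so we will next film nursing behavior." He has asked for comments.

The draft draws a conclusion about the whole mother from one gland position. Her five pairs develop under different signals and need not regress together. In particular, thoracic #3 can lose much of its alveolar tissue while #4 still has normal involution markers, and the pups would feel that loss. The sentence should read, "We did not detect involution in #4."

To settle the question, he needs dams in which #3 and #4 are both primary samples. He should track pup losses and suckled teats, then inspect and photograph all ten glands before cutting any out. From each mother he should collect and weigh both positions, adding any abnormal gland and its equivalent from a control. Positions must never be combined or substituted. A withered or unused gland must be kept, since it may hold the answer.

One side goes into fixative and the other is snap-frozen, with sides matched across genotypes. Where the sides differ visibly, each gland should be divided between the two. Tissue for freezing needs the muscle trimmed from #3 and the lymph node removed from #4.

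Both positions then get measurements of alveolar abundance, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein. Genotypes are compared position by position, with each dam counted once. A regional claim requires that the gap between #3 and #4 within dams depend on genotype.

The diagnosis requires alveolar loss together with raised pSTAT3, more cell death and lowered pSTAT5. Bright casein staining is no proof of milk delivery. Should #3 be affected, the nursing records will help him judge whether abandonment came first, and virgin and late-pregnant glands will help separate regression from failed development.

He may find both positions healthy, since this pattern is documented in only one line and its frequency is unknown. Filming would then be sensible, alongside checks of milk ejection and composition.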